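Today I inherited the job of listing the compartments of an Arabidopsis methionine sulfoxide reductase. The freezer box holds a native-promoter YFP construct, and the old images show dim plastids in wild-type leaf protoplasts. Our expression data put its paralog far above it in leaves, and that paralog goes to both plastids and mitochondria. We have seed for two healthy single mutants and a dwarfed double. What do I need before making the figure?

The healthy singles and dwarfed double suggest shared work, and the dominant partner occupies a compartment where mine hasn't been seen. A scarce protein can stay invisible in one location while such a paralog is present. Turning up the laser might just saturate the plastids, so I need to vary the genetic background.

First I'll verify the paralog's single knockout. I'll leave the double alone, because its poor growth would confuse the interpretation.

Then comes the comparison that matters most. I'll prepare knockout and wild-type protoplasts together and transfect both with the existing construct. That lets me look for a hidden pool without changing the promoter.

I'll also put a UBIQUITIN10-driven version into wild type to ask whether abundance limits detection. The tagged paralog will be my mitochondrial positive control, and cells of each genotype given only mitochondrial dye will set my background thresholds.

About 24 hours after transfection, I'll image both genotypes at identical settings, exposing for faint mitochondria. I'll judge overlap in single optical sections, since projections can superimpose separate objects, and record the fraction of positive cells in each preparation.

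If mitochondria light up in both the knockout and the overexpressing cells, I'll have support for targeting. If only overexpression does it, mistargeting remains possible. I'll measure my gene's transcript in the knockout to check for compensatory induction, and look for its peptides in wild-type mitochondrial proteomics. Stable native-promoter lines could be too dim to exclude anything.

The legend must name the conditions that revealed each location, because a mutant can't tell me how much is there in wild type. The evidence behind this approach is limited and qualitative, so I'd like to confirm any difference with a second knockout allele. I won't claim competition for import, since the mechanism is unknown.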